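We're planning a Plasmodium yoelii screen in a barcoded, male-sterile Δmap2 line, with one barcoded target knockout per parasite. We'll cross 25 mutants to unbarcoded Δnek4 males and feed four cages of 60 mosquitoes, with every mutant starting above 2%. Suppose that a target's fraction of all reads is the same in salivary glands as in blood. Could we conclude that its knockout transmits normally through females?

Most people would ask about chance losses in the midgut, but your small, well-represented pool and replicated feeds make reasonable provision for those.

I'm more concerned that you rely on a mutation having a single consequence. A component with one known duty may have another. Mutations intended merely to deafen the enzyme ThsA to its signal can activate it in leaves, possibly because the sensor also restrains it.

Your sterilizing deletion might likewise matter after fertilization. In P. berghei, the Δmap2 barcode slips from 50% in blood to a lower, unstable share in oocysts and sporozoites, with poor sporozoite development the suspected reason. If P. yoelii behaves similarly, which is only a suspicion, the shrinking background would lift every target and could make a depleted one look unchanged.

So you couldn't conclude that yet. Start with Δhap2, and pilot it in your species. For each replicate, calculate background reads over background plus target reads in blood, oocysts and glands. A suitable donor should stay near 50% without extra scatter. Leave background reads out when scoring targets, and since that cannot remove genetic interactions, replace any donor whose share falls or wanders.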